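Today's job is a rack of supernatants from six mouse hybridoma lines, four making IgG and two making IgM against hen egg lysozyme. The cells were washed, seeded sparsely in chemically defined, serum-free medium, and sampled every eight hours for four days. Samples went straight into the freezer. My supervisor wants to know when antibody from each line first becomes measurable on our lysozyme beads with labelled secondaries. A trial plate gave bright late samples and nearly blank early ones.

Can I believe those blank early wells? With promptly frozen mouse serum I would hesitate, because active complement can hold bead signals down severalfold, hiding weak positives while bright samples still pass. There I would heat samples and negatives at 56°C for 30 minutes and test at low dilution, checking against unheated aliquots because the benefit varies between labs.

These cells grew in defined medium without serum, though, so nothing supplies a working complement system. Heating would add handling and could harm the IgM. Low early readings are just what I should expect from a few cells that have only begun secreting.

I will run the supernatants as they are, in duplicate at one low dilution, reading IgM and IgG separately. Matching medium will give me the negatives, with each cutoff at their mean plus three standard deviations. I will include antigen-free beads and titrate one late sample per line to find the working range. Onset will be the first time point that exceeds the cutoff and stays above it.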